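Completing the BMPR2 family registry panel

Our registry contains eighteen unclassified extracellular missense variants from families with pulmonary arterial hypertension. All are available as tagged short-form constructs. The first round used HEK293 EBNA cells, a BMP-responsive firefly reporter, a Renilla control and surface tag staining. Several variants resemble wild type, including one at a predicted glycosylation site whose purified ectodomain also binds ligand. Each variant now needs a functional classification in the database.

1. Enter no normal classification from the first round. A defective receptor can reach the surface and signal in production cells, which may fold it unusually well. Binding by purified protein does not establish function in endothelium either.

2. Transfect the panel into pulmonary artery endothelial cells and HepG2 cells. The first reflects the disease, and the second gives independent confirmation. These two decide the classification.

3. Run wild-type, empty-vector, benign and binding-defective controls, plus a mild folding mutant if available. Only the last tests whether a host is too forgiving, so accept no normal calls where it passes.

4. Serum-starve, keep DNA below saturation and include unstimulated wells, because short-form BMPR2 signals without added ligand.

5. From firefly/Renilla ratios, compute (variant − empty vector)/(wild type − empty vector). Set cutoffs from each host's benign and pathogenic controls, since their ranges differ.

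6. Record normal for passing in both hosts, damaging for failing in both, and otherwise host-dependent or indeterminate.

7. Repeat discrepancies with matched timing and readout, comparing surface-to-total ratios and glycan maturation. Masking rests on little evidence, and its cause is unproven.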